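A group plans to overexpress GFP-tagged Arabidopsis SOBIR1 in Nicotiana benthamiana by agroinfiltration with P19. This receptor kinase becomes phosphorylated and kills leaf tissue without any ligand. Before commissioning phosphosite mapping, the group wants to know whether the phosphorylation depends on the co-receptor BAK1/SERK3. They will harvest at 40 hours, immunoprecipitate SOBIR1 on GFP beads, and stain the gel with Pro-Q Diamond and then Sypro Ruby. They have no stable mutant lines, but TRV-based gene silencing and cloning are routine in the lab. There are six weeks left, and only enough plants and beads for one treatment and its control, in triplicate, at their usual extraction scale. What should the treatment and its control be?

The readout is Pro-Q Diamond signal divided by Sypro Ruby signal in the SOBIR1 band, so both arms must yield enough protein to stain well. With only six samples at the usual extraction scale, there is no way to compensate for a treatment that reduces recovery.

Silencing NbSERK3 with TRV is the obvious route, and it would just fit into six weeks. However, BAK1 also supports brassinosteroid signaling and restrains cell death, so silenced plants risk being stunted, with distorted leaves that infiltrate and express poorly. A faint SOBIR1 band would make a missing phosphostain signal uninterpretable, and normalization cannot rescue a signal below detection. Residual SERK3 or related SERKs could also conceal a real dependence.

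Coexpressing kinase-dead BAK1 avoids weeks of developmental damage. In excess, it should occupy SOBIR1 complexes and displace the functional endogenous SERKs in otherwise healthy leaves. A point mutant can be cloned in time, and P19 will support its expression. Tissue collapse should be limited at 40 hours, and untagged BAK1 should run well below the SOBIR1 fusion, so neither is likely to spoil the measurement.

An empty vector control would differ in both receptor load and kinase activity. Wild-type BAK1 matches the load and binding, leaving catalysis as the difference. It may raise phosphorylation somewhat, but that would also indicate a contribution from BAK1 activity.

I would coexpress SOBIR1-GFP and P19 with kinase-dead Arabidopsis BAK1 D416N as the treatment, and with wild-type BAK1 as the control, in three paired replicates at equal bacterial densities. My one check would be that the Sypro bands are strong and comparable before interpreting the ratios. I am fairly confident that this is the most informative use of the material, and moderately confident that phosphorylation will be lower with the mutant. That outcome would support dependence on BAK1 kinase activity, although it would not prove that BAK1 phosphorylates SOBIR1 directly.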